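Two chemical switches should let you control two protein pairings separately in one cell. Yet I read that a plant hormone receptor, redesigned for a new chemical, still answers weakly to high doses of its old hormone, probably through leftover affinity.

Likewise, a chloride channel mutant is used to study its fast gate because its slow gate supposedly stays open. That gate still shuts often, lowering the apparent opening rate. Both times, something reduced gets counted as abolished.

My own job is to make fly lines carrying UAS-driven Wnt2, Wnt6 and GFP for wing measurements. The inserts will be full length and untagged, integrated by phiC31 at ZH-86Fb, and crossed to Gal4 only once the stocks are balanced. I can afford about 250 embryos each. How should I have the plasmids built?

I am counting on silence until Gal4 arrives. But a remnant of activity matters whenever the response is sensitive. My imperfect switch is the basal hsp70 promoter, and my sensitive detector is a developing fly. These Wnts, like untagged Wg, Wnt4 and Wnt10, can kill injected larvae or pupae in standard pUASTattB, probably through leak. Labs differ over Wg, so failure isn't certain.

Lowering the dose helps the receptor, but here less DNA, cooler rearing and more embryos may all fail. I'll order all three in an attB UAS backbone with flanking gypsy insulators, and confirm both on the map. Then I'll count larvae, pupae and fertile adults against GFP, scaling up only if survival is normal.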